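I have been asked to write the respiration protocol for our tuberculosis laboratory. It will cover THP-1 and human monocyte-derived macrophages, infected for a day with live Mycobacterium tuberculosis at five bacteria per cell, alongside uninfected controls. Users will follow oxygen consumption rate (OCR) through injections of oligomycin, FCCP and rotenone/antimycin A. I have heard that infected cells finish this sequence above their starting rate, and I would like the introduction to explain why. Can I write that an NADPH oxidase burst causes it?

No, I can only offer that as a candidate, since the oxygen could also be going to a different host oxidase or to the bacteria inside the cells. What I can state outright is that earlier FCCP exposure inflates the reading after rotenone/antimycin A in these infections. That reading exceeds baseline, so anyone who subtracts it as non-mitochondrial OCR gets negative basal respiration and negative proton leak. A background measured without FCCP makes both positive again.

The protocol therefore needs these steps.

1. Plate two matched sets of wells for every condition, including the uninfected controls. Heavy infection raises non-mitochondrial OCR on its own, so conditions cannot share a background.
2. Record a baseline in both sets, and then inject oligomycin to 1.5 µM.
3. Give one set 1 µM FCCP. The other must never receive it.
4. Finish both with rotenone and antimycin A, each at 0.5 µM for THP-1 cells or 2.5 µM for monocyte-derived macrophages.
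5. Take the last rate in the set without FCCP as background. Subtract it from baseline for basal respiration, and from the rate after oligomycin for proton leak.

ATP-linked respiration is baseline minus the rate after oligomycin, so I can leave that formula alone. Maximal respiration needs the FCCP peak, and neither set tells me the background at that moment. I will have users calculate it with each of the two final rates and see whether their conclusion changes.

For the introduction, I will write, "Prior FCCP exposure raises oxygen consumption after rotenone/antimycin A in these cells, possibly through NADPH oxidase, another host oxidase or the intracellular bacteria." I will make the wells without FCCP a requirement from each user's first plate.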